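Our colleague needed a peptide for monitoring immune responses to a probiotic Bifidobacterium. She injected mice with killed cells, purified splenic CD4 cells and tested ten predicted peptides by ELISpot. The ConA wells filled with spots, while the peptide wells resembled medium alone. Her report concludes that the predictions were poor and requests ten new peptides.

These ten have not been ruled out. An entire bacterium offers so many epitopes that responders to a real one may remain too scarce to see, and ConA shows only that the cells can respond.

She should immunize fresh groups with individual peptides plus adjuvant, then challenge the expanded CD4 cells in vitro with killed Bifidobacterium and, separately, peptide. After subtracting medium counts, she should keep candidates that outperform adjuvant-only controls in both conditions. The bacterial wells supply the evidence of processing. The sensitivity gained is uncertain, but retesting these ten will check it.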